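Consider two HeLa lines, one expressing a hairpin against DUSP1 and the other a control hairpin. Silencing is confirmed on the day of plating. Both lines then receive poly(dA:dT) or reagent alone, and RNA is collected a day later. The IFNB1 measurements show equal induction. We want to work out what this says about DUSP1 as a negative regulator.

The usual inference, that DUSP1 does nothing, assumes silencing survived stimulation. Yet stimulation can restore a silenced transcript while leaving controls unchanged.

Each PCR cycle doubles the product, so normalized DUSP1 abundance is proportional to 2^−ΔCq, where ΔCq = Cq_DUSP1 − Cq_reference. Dividing knockdown by control gives R = 2^−(ΔCq_knockdown − ΔCq_control). As R approaches 1, the contrast disappears, and even a true regulator could yield equal responses.

Therefore, measure R in both mock and stimulated harvests. Rebound is thinly documented, but if you find it, retest by knockout.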